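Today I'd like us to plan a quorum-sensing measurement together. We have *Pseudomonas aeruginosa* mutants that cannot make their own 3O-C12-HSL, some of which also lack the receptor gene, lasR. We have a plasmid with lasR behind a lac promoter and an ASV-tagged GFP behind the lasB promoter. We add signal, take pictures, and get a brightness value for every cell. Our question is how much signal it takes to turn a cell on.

Which mutant would you pick? The one without the receptor gene looks tidier, since the plasmid puts that gene back. But carrying a gene doesn't ensure that it is expressed. In this organism, that lac cassette can deliver no detectable LasR activity, even with no Lac repressor around. You could spend a month photographing dark cells. So pick the lasI deletion that still has its own lasR.

Now, the evidence here is thin, and other people's lac constructs work, so find out for yourself. Put the plasmid in both hosts, give each solvent or one micromolar signal, and look about six hours later. Don't substitute a glowing wild type, because its chromosome could be doing all the work. If the receptor mutant stays dark and you really need it, drive lasR from a promoter you have validated there, and test again.

Next, how long do you wait? You hear "degradation tag" and think of minutes, but the half-life can be something like six hours. Measure yours by putting bright cells into buffer with no food and no signal. Fit F(t) = A·exp(−kt) + background, and divide ln(2) by k. Growing cells also dilute their GFP at rate µ, so with steady production the half-time becomes ln(2)/(k + µ). Expect hours to reach full brightness and longer to reset. Begin with uninduced exponential cells, film for six hours at minimum, and inspect low and high doses before choosing when to score. The low ones show up late.

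Finally, how much do you add? One micromolar is ample in some labs and insufficient in others. Alongside your solvent control, go in threefold steps from one nanomolar to ten micromolar or more. See the curve level off, then spend your remaining samples near its halfway point.

At every dose, show me growth rate, because it changes dilution, and show me brightness alongside fraction ON. Every cell can be on while all of them still have room to get brighter.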